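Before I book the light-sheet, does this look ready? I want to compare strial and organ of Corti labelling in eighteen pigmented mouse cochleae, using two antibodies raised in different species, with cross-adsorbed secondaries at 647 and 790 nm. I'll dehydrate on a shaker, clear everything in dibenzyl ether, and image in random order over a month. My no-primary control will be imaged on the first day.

Cross-reaction is the usual worry with two antibodies, but your separate hosts and cross-adsorbed secondaries address it.

I'd look harder at using one fresh blank for specimens of many ages. A detector adds up everything in its channel, so a blank works only if it shares the sample's background. Spore researchers meet this when unidentified ultraviolet absorbers make a mutant seem full of dipicolinic acid that it lacks. A buffer blank tells them nothing about it.

Your first-day control will likewise miss whatever appears later. Older samples will show inflated strial ratios, and perhaps apparent colocalisation of your two targets. Random order won't remove either.

After one to two weeks in dibenzyl ether, the stria starts fluorescing nonspecifically in both your channels, especially 790 nm. We don't know the mechanism, but it can outshine staining, so surviving dyes don't mean usable samples.

Split the cochleae by session, and stagger the staining. Begin dehydration about three days ahead. Follow with two parts dichloromethane to one part alcohol for three hours, pure dichloromethane twice for 15 minutes, and dibenzyl ether for about a day. Image within a week, with a no-primary control in every batch. Leave the shaker off throughout, because it can rupture the organ of Corti.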